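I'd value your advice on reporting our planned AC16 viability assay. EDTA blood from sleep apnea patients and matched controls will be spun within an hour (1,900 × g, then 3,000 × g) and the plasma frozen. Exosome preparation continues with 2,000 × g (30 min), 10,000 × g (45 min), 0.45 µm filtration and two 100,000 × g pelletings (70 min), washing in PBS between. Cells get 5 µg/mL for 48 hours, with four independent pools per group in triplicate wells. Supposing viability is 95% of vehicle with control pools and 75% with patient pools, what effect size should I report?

I picture a vesicle in the freshly drawn tube. For up to an hour it sits among platelets that could shed more vesicles, but EDTA restrains their activation, and two spins remove nearly all of them before freezing can fragment them. Any remaining contribution would have to differ substantially between identically handled groups to create this gap, which seems unlikely.

The vesicle then thaws, passes the clearing spins and filter, and is pelleted twice. Some of its neighbours aggregate or are lost, but most of those recovered should still carry their cargo. Some lipoprotein and plasma protein travel with it, which limits how firmly I can credit exosomes specifically, but doesn't alter the measured effect of the preparation.

Now I take the AC16 cell's view. Could it meet enough EDTA to loosen its attachment over 48 hours? Two pelletings and dilution into medium should leave micromolar traces at most against millimolar calcium. Cells given control pools undergo the same handling and stay at 95%, so the procedure itself is doing little harm.

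I would report viability 20 percentage points lower with patient preparations than with control preparations, 75% versus 95% of vehicle, at 5 µg/mL for 48 hours. That is a ratio of 0.79, or a 21% relative reduction. I would give the 95% confidence interval from the four pool means per group, averaging the triplicate wells first, and call the material exosome-enriched plasma vesicles.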